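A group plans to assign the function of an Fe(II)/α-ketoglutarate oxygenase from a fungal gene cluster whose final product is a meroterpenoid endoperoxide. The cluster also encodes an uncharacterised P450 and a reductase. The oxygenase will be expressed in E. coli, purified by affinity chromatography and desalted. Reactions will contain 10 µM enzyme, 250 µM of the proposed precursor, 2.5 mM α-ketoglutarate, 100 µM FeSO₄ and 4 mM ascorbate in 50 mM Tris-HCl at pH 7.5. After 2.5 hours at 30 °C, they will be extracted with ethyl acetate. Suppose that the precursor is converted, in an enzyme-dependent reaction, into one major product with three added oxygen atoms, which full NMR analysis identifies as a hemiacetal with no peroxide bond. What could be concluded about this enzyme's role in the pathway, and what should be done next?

The tempting conclusion is that the oxygenase makes a hemiacetal, leaving the P450 to install the peroxide. However, NMR identifies what survived incubation and extraction, which need not be what the enzyme released.

Misassignment is unlikely with full NMR analysis, and enzyme dependence argues against simple autoxidation of the precursor. It does not exclude an enzymatic step followed by a chemical one.

Three added oxygens could reflect successive hydroxylations, but accumulating just one product fits equally well with incorporation of O₂ as an endoperoxide plus one hydroxylation. Fe(II) cleaves peroxide bonds, and the resulting alkoxyl radicals can rearrange to a hydroxy carbonyl compound that closes to a hemiacetal, retaining all three oxygens. Here, 100 µM iron with 10 µM enzyme leaves at least 100 − 10 = 90 µM outside the active sites, with ascorbate keeping it reduced for hours. The additives that sustain turnover could therefore destroy its product, and a no-enzyme control would miss this because it never contains the peroxide.

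The hemiacetal could instead be a true intermediate, or a shunt product formed without the reductase. Neither is excluded, but building a peroxide from it is less economical than forming one directly.

The result thus shows that the enzyme oxidises the precursor, while leaving its role open. The better working hypothesis, held with moderate confidence, is that it is the endoperoxide synthase and the hemiacetal is an assay artefact.

The next step is to repeat the reaction with iron-loaded, desalted enzyme, no additional iron and minimal ascorbate, sampling from the first minute into cold EDTA-containing quench for prompt LC–MS. An earlier product of the same mass but different retention time is expected. It should be isolated, characterised and exposed to the original mixture without enzyme. A confirmed peroxide that then becomes the hemiacetal would settle the assignment.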